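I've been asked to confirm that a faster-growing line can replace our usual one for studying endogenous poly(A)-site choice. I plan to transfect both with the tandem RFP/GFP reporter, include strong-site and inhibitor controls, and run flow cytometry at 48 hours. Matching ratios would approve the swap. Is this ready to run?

I'd be certifying sameness through a stand-in whose controls each work within one background. Such controls show that it responds, but it could pass them all and still understate differences between backgrounds. My stand-in is free plasmid, so the error would favour approving a line whose own genes behave differently.

So, not yet. Transient poly(A) reporters can mask real differences between lines, and integrating the same reporter can recover them. The evidence is limited and the reason unknown. I'll put an inducible version into each line with piggyBac, make three independent pools, and select for about two weeks. Then I'll induce for 48 hours and compare median log2(RFP/GFP), subtracting each line's value for a control lacking the proximal site. Before signing off, I'll check that endogenous isoform ratios agree too.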